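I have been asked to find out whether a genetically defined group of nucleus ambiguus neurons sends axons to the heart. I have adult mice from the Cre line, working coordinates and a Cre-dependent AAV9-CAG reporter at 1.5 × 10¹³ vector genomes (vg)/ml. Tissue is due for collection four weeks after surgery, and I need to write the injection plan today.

My instinct is to load undiluted stock because the axons are long. But AAV in the ventrolateral medulla reportedly can cause sudden toxicity after two to three weeks, so I could lose mice that had recovered perfectly before I collect anything.

The main decision, then, is to dilute tenfold. I will add 1 µl of stock to 9 µl of cold sterile PBS, giving 1.5 × 10¹² vg/ml. On the right side, I will place 50 nl at each of three sites about 300 µm apart rostrocaudally, pausing five minutes before each withdrawal. My total is 1.5 × 10¹² × 150 nl × 10⁻⁶, or 2.25 × 10⁸ vg.

No safe threshold is established, so I will pilot this lot for all four weeks, with humane endpoints agreed and daily checks of weight, breathing and activity. A late decline means I go lower.

I will immunostain heart sections for the reporter and PGP9.5 to find axons in the ganglia. If they are faint, I will work on the staining before adding virus.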